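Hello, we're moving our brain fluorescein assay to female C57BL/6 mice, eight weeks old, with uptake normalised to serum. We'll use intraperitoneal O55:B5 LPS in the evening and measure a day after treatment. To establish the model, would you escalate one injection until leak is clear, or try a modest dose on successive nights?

Sick mice may clear dye differently, which is the usual objection, but your serum normalisation is there for that. My concern is that escalation increases danger along with effect. If animals begin dying before the effect is reliable, no step in the series is usable.

Young males can behave this way, with hardly any leak after 3 mg/kg and deaths after 5 mg/kg. In females I can only suspect it, but you might lose animals and then mistake weak leak at tolerated doses for a resistant barrier.

I would start with successive nights. In males, a lower dose given twice can yield steady leak with negligible mortality, although the reason is unknown and laboratories disagree. Give a few females 2 mg/kg an hour after lights-off, repeat the next evening, and inject fluorescein 24 hours after that. Run vehicle controls alongside, and follow weights and humane endpoints. Adopt the schedule only if your females both tolerate it and separate clearly from those controls.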